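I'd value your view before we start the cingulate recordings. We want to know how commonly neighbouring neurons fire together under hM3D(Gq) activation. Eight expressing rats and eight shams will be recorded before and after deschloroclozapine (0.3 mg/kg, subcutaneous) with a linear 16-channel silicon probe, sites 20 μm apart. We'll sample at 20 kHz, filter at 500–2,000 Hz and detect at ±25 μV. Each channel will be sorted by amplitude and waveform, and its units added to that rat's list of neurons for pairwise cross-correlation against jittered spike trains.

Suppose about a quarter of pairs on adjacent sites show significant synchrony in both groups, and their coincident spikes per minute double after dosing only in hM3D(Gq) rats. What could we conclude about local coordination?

Very little yet, because many of those pairs are probably one neuron counted twice. A spike is detectable over roughly 50 μm or more, so it will often cross threshold on two or three of your sites. Sorting each channel separately then lists that cell several times, and the copies coincide almost perfectly. Jittering destroys that alignment, so they will pass your significance test.

Does the doubling rescue it? I don't think so. If hM3D(Gq) doubles a cell's firing, coincidences with its own copy double too. Shams would have the same duplicates without the rate increase, which gives exactly your pattern. The result would suggest increased firing, with coordination still unknown.

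I'd save the broadband data and sort all channels together, so that each neuron has one waveform footprint across sites. Check remaining pairs for a sharp peak within a few tenths of a millisecond of zero and a shared refractory gap, and merge the duplicates. Then compare synchrony among distinct neurons, corrected for firing rate.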